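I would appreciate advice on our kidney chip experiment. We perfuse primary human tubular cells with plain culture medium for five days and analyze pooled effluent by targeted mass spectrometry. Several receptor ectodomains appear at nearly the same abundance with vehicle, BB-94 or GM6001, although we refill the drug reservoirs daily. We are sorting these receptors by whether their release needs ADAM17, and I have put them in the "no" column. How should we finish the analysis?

Relabel those receptors as unresolved. You are measuring constitutive release over days, which can persist under generous, regularly renewed doses of either drug despite depending on ADAM17. Perfusion and mass spectrometry do not remove that ambiguity. Neither would showing that the drugs stop a brief phorbol response from another substrate. Support for this concern comes from a narrow setting, so each receptor needs its own answer.

1. Seed separate chips with cells stably expressing either of two ADAM17 shRNAs or a non-targeting hairpin. This is the deciding comparison. Use two donors and at least three biological replicates.
2. Verify depletion in companion chips when collection begins and ends.
3. Normalize each ectodomain's total output to cell number. Divide knockdown by control and subtract from one to obtain the fraction lost.
4. Compare separate TIMP-1, TIMP-2 and TIMP-3 overexpression with empty vector, monitoring apoptosis. Sensitivity to only TIMP-3 fits ADAM17, although TIMP-3 has other targets.

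Enter "yes" when both hairpins reduce output, meaning dependence without proof of direct cleavage. Reserve "no" for strong depletion with confidence limits excluding a meaningful decrease.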